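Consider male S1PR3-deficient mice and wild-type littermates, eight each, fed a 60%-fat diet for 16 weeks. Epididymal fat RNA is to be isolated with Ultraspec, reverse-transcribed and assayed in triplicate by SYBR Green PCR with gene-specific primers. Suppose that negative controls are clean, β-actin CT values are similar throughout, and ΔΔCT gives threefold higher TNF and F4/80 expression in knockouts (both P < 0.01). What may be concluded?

The ΔΔCT calculation assumes that each product doubles every cycle, so unequal amplification efficiencies could distort the fold change. The relevant error, however, compounds only over the difference in CT between groups, because the cycles they share cancel. With β-actin CT values similar throughout, its efficiency contributes almost nothing, and a threefold result corresponds to the targets crossing threshold about 1.6 cycles earlier in knockouts. If target efficiency were 90%, the true difference would be about 2.8-fold, and even at 80% it would be about 2.5-fold. Reducing it to 1.5-fold would require an efficiency near 30%, which is implausible for a working assay. Efficiency mismatch could modestly alter the size of the effect, but would not create or reverse it.

A second risk lies in interpreting RNA from whole tissue. Epididymal fat contains adipocytes, vascular cells and leukocytes, so more transcript can reflect either more expressing cells or more expression per cell. This matters here because F4/80 is a macrophage marker and macrophages are a major source of adipose TNF. A threefold increase in their share of the tissue RNA could explain both results without any change in individual cells. That would still be a real inflammatory difference, but these measurements cannot show that each macrophage is more activated.

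It may be concluded that, after 16 weeks of high-fat feeding, male S1PR3-deficient mice have roughly threefold more TNF and F4/80 mRNA in epididymal fat than their wild-type littermates. This supports greater adipose inflammation, most likely with macrophage accumulation, and is consistent with S1PR3 restraining that response under these conditions. Histology or flow cytometry would confirm macrophage numbers, while body and fat-pad weights would help to show whether the effect accompanies greater adiposity.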